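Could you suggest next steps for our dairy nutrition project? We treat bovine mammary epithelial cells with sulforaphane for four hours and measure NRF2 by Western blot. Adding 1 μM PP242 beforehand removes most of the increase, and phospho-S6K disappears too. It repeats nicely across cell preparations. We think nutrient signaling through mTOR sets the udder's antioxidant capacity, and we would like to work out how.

First find out whether Torin1, a chemically distinct active-site inhibitor, does the same thing. In HEK293T cells, PP242 can stop NRF2 induction that survives Torin1, rapamycin and starvation. That evidence is thin and other labs' findings vary, so your bovine cells need their own test. Off-target effects repeat nicely too, and losing phospho-S6K shows only that mTORC1 was inhibited.

At constant oxygen, run vehicle, PP242, 250 nM Torin1, 20–100 nM rapamycin, and serum and amino acid withdrawal, each with and without sulforaphane. Adjust PP242 and Torin1 until they lower phospho-S6K and phospho-4E-BP1 equally. For each arm, subtract unstimulated from stimulated NRF2 after correcting for loading, and test that increase against the vehicle increase.

If PP242 alone blocks it, the effect is probably off-target and gives your nutrition model no support. If Torin1 agrees, confirm mTOR's role genetically. Afterward, give 2 μM MLN4924 for three to four hours with and without PP242. A normal NRF2 buildup would argue against impaired synthesis, though a smaller one would not tell you which target was responsible.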